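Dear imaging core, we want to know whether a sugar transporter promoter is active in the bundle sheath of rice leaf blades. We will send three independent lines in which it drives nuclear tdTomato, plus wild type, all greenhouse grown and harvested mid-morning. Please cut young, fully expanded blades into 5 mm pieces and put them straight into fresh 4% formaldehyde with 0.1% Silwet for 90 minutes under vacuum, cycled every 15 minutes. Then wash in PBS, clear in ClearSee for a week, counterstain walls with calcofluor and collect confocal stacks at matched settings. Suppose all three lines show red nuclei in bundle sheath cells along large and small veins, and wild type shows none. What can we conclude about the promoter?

Your readout is a red nucleus in a particular cell layer, so we should ask what could produce one without the promoter being active there.

Leaves have plenty of their own fluorescence, from chlorophyll, walls and fixation products. But wild type goes through the same processing and settings and shows nothing, and the signal is confined to nuclei. An insertion beside a bundle sheath enhancer could mislead you in one line, but hardly in three independent ones.

Next comes the preparation. ClearSee was developed largely on thin, easily wetted Arabidopsis tissue, whereas rice blades are waxy, silicified and hard to infiltrate. Your cut pieces, surfactant and repeated vacuum address that difference. More importantly, poor fixation or clearing would tend to lose signal in deep cells, and you are supposing that you see it. Uneven penetration would matter for interpreting dark cells, but would not readily create red nuclei.

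Could the protein have arrived from the vein? Small fluorescent proteins can pass through plasmodesmata, but tdTomato is about twice the size of GFP, and nuclear targeting further discourages movement. Could you have mistaken the layer? Rice has an inner mestome sheath around its larger veins, but calcofluor outlines in confocal stacks should distinguish it from the large outer sheath cells.

Finally, tdTomato is stable, so it reports accumulated expression. Harvesting at mid-morning does not show that transcription was happening at that hour, and some protein could date from leaf expansion. That limits statements about timing, which you have not asked about.

I would conclude, with high confidence, that this promoter fragment drives expression in the bundle sheath of both large and small veins in young rice blades under your greenhouse conditions. That does not establish that it is exclusive to those cells, or that the native transporter protein is there. The protocol answers your question, and I would run it as written.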